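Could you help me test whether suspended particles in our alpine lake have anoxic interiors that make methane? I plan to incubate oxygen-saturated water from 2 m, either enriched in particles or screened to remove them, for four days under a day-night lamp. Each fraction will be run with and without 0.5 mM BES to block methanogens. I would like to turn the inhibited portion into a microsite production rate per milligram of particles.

Your microsite rate depends on BES only removing methane production. In water like yours it increases net production in around a third of incubations, for reasons still unknown. Real inhibition inside particles could therefore be cancelled by stimulation, and you would wrongly call them inactive.

1. For each fraction, follow triplicate control and BES bottles for 96 hours, sampling every 6–24 hours, since a dip can precede a rise.
2. Most importantly, collect particles at the start and finish for mcrA and methanogen 16S rRNA genes and transcripts. Early expression may be gone by day four.
3. Repeat on several dates, because the lake's response varies.

Wherever BES increases production, do not calculate a microsite rate from the difference. Where production drops or holds steady, consult the markers. If they are absent throughout while methane accumulates, look for another source. Expressed markers plus a drop in the enriched fraction support methanogens on particles, although they do not prove that the interiors are anoxic. Pursue microsites with oxygen measurements once those two results agree.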